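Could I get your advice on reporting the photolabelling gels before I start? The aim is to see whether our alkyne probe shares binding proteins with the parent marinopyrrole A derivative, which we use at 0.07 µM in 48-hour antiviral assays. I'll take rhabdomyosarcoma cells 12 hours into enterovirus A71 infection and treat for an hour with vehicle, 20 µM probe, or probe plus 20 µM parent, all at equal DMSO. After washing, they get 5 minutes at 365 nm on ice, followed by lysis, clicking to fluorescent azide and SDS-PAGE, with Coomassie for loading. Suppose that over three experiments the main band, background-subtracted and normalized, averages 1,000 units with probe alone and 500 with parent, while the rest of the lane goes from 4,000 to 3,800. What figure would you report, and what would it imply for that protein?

The competition sample contains 40 µM total compound, so I would first consider whether injured cells simply label less. To explain a halved band, toxicity would need to be substantial within an hour, and it should dim other bands too. The rest of your lane falls only 5% after loading normalization, which makes that unlikely and also argues against reduced probe uptake or UV shading.

The other risk is reading the percentage as affinity. Equimolar compounds of similar affinity can give about 50% competition at a saturated site, so a partial decrease need not mean weak binding. Equally, 20 µM is nearly 300 times your antiviral concentration, so this does not measure occupancy at 0.07 µM.

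I would report a 50% reduction in main-band labelling with equimolar parent (20 µM each), alongside the 5% reduction elsewhere. Correcting for that general decline gives about 47%, which changes nothing material, whereas the whole-lane figure of 14% would obscure the selectivity. The result supports a protein in that band being a shared, competable binding partner of probe and parent, as you set out to test. Its identity and its role in antiviral activity remain to be established.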